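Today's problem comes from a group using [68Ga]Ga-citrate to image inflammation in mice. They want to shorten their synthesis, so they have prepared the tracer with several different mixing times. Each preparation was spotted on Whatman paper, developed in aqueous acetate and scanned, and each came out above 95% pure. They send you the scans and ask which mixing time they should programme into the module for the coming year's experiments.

It is tempting to choose the shortest time. Before you do, ask whether these strips would reveal an incomplete reaction. With paper and aqueous acetate, free gallium can split between Rf 0.2 and 0.95. The fast portion, possibly an acetate complex, overlaps the product, and no choice of integration limits recovers it. Suppose half of it travelled. A preparation containing 8% free gallium would read 96% pure, and you would adopt an inadequate process for a year. The real fraction is unknown, so you need new measurements.

Laboratories have had mixed results here, and you should test the group's paper with eluate alone. Then make fresh preparations and analyse them on iTLC-SG.

First, make the buffer from 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.

Second, run eluate and product on their own strips. You want product near Rf 0.9 and a single eluate peak near 0.1, with nothing in the product region. Should that fail, try iTLC-SG in methanol/acetic acid (9:1), with the same controls.

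Third, spot a few microlitres of each preparation and develop over roughly 8–10 cm, just as for the controls.

Fourth, divide each scan at the baseline between the control peaks, around Rf 0.5. Correct for background and decay, and calculate purity as 100 times product counts over total strip counts.

Fifth, run each preparation on another iTLC-SG strip in acid-citrate-dextrose solution A. Colloid is 100 times origin counts over total counts. This strip cannot tell you about free gallium, which goes to the front with the product. Colloid should already be at the acetate strip's origin, so avoid subtracting it twice.

Now you can answer their question. Choose the shortest mixing time that repeatedly exceeds 95% on the system you have verified.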